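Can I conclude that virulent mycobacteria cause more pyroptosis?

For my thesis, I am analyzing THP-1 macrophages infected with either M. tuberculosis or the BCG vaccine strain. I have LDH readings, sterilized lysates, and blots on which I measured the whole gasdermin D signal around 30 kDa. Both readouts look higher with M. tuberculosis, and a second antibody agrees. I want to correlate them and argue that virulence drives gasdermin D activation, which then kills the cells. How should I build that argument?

Start by remeasuring the blots, because every later claim rests on that number. Infected THP-1 cells can contain two gasdermin D fragments at 30–32 kDa. Both can react with different antibodies, yet only the upper matches the pore-forming product. Pooling them inflates the signal by 1 + lower/upper intensity. A sample with equal bands would thus appear twice as activated as one with the same upper band alone. The doublet rests on limited evidence from this cell line, so check your own material as follows.

1. Generate the canonical fragment in differentiated THP-1 cells with four hours of 100 ng/mL LPS and then 30 minutes of 20 µM nigericin.

2. Put that lysate on a 12% Bis-Tris gel with both infections and their time-matched uninfected controls, using 20 µg per lane. Extend the run and shorten the exposure until a 1–2 kDa separation is visible.

3. Assign the band by alignment with the nigericin lane, even if you see only one. Settle close calls by mixing the reference with a sample.

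4. Calculate matching band/actin and divide by the uninfected ratio, omitting that last division if the control is at background. Report the other band separately as unassigned, since its activity is unknown. Use only the matching band in your correlation.

5. Before invoking virulence, add a nonpathogenic species such as M. smegmatis. It can produce both bands too, so their presence alone is no mark of virulence.

6. Test the cause of death directly by measuring LDH release after gasdermin D knockout or inhibition. Verify similar bacterial uptake, and confirm that any inhibitor still prevents LPS plus nigericin killing after an incubation as long as your infection.

Infected cells can cleave gasdermin D and still die by another route. Unless that last experiment shows dependence, write that cleavage accompanies death, however strong the correlation is.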